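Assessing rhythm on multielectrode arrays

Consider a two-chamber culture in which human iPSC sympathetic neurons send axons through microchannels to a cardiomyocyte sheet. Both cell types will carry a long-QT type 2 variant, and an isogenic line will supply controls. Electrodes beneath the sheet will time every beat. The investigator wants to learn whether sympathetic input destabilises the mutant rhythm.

Adding a beta-agonist and stimulating neurons are different experiments. In muscle rings fused to sympathetic organoids, with KCNH2 p.R744del or p.G749A in both, isoprenaline produces faster, regular beating. Nicotine under atropine produces irregular beating, which isogenic controls do not show. The reason for the difference is unknown. It is established in rings of one genetic background, so an array user should make the comparison afresh.

First, plate all-mutant and all-control cultures, together with mutant sheets lacking neurons. Include control sheets with mutant neurons to ask whether the neuronal genotype contributes. Record a baseline from every culture.

Second, establish coupling. Nicotine under atropine should accelerate innervated controls, and propranolol should reverse that acceleration. Roughly 30% of fused rings fail to respond. The proportion on arrays may differ, so prepare spares.

Third, and most importantly, expose the innervated groups to both challenges separately. The ring concentrations are 30 µM nicotine under 100 nM atropine, and 1 µM isoprenaline.

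Fourth, calculate the standard deviation of interbeat intervals, for which the first 30 seconds is a workable window in rings. Compare it with baseline and across genotypes. A shifting rate also alters this statistic, so examine the electrode traces for extra beats.

Fifth, apply nicotine under atropine to the neuron-free mutant sheets, because a direct action on mutant muscle has not been ruled out. Mutant muscle can be irregular before any drug is given. Only an increase over its own baseline should raise suspicion of a direct effect.

A regular rhythm under isoprenaline alone never justifies excluding sympathetic triggering. Where irregularity is provoked only in innervated mutant cultures given nicotine, continue the work with the neuronal chamber populated.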